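Dear colleague,

It is easy to look at a bright nerve terminal and declare it ready to release transmitter. Energy transfer between two labelled fusion proteins does show that they are together. Yet cut their third partner and release stops while terminals remain hotspots, probably because the pair still associates. In general, a signal that needs only part of a process can outlast failure of the whole.

Now to your proposal.

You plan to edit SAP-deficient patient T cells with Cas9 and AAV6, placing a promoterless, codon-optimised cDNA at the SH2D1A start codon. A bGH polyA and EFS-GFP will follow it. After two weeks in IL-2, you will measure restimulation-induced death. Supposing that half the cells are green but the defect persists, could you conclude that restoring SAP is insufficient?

Your GFP corresponds to the bright terminal, and SAP production to release. Because GFP is driven separately, it can persist without SAP, and you might dismiss a treatment that the cells never received.

The resemblance only tells us where to look. The particular fact, on slender evidence, is that this arrangement at SH2D1A can make essentially no SAP, polyA notwithstanding. The added promoter may be suppressing the native one.

Unlike the microscopist, you need to change the construct itself. Remove EFS, the intervening polyA and the cDNA's stop codon, and join cDNA to GFP through P2A, ending with WPRE and polyA. This gives normal expression that GFP follows. Confirm by SAP staining against healthy cells, then test restimulation in both bulk and green cells.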